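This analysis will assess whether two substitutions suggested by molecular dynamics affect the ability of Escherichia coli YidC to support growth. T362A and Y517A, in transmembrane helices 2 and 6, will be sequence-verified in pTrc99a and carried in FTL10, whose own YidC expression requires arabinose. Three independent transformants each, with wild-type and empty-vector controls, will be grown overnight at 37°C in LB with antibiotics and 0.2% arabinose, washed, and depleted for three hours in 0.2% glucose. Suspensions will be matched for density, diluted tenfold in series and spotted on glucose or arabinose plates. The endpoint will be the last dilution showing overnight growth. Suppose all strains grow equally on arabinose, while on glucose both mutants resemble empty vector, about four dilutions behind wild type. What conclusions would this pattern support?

Your readout depends on the chromosomal YidC disappearing and the plasmid's product replacing it. Some old YidC and arabinose will survive the wash, and the protein is then diluted by growth, so a faint patch in the densest spots is unsurprising. For carryover to create your pattern, though, it would have to favour the wild-type strain through many extra generations. All strains share the same treatment, and the empty vector measures that background directly. Likewise, expression from pTrc99a without IPTG relies on promoter leak, but the wild-type rescue shows that this supplies enough normal protein on your glucose plates.

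The mutant protein must then enter the membrane, fold and escape proteolysis, and sequencing doesn't tell you how much completes that journey. A substitution in a transmembrane helix could send it to degradation instead. To resemble empty vector, it would have to fall below the level needed for growth, probably a substantial loss. Many single alanine substitutions are tolerated, but removing a packing contact could do this, particularly at modest expression. This would still be a real effect of the mutation, so it limits the mechanistic explanation while leaving your growth conclusion intact. Equal growth on arabinose also argues against general toxicity or poor starting cultures.

You could conclude that T362A and Y517A each abolish detectable complementation under these conditions, so both residues matter for YidC's ability to support growth at 37°C. The four dilutions represent roughly a 10,000-fold difference in plating endpoint, which is not a measure of insertase activity, and the assay cannot rank two mutants that both sit at background. If you want to go further and say that the proteins are present but inactive, immunoblot membrane fractions after depletion, using empty vector to show residual chromosomal YidC. The particular interactions suggested by the simulations would remain a compatible hypothesis.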